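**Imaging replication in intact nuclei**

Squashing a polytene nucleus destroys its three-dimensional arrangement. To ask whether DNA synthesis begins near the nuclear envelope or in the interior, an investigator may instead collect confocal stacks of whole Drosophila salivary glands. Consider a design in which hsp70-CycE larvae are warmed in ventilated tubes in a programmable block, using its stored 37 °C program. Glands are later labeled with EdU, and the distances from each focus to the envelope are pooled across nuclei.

Pooling assumes that every nucleus has only just entered S phase, and the 37 °C program undermines that assumption. Entry after such a shock is slow and staggered, probably because cells escape transcriptional repression at different rates. Waiting until all are labeled merely blends initiation sites with later ones, whatever the microscope.

The block should instead hold the larvae at 35 °C for 30 minutes, verified with a probe inside a moist tube. Nuclei then enter within about 20 minutes of one another. Larvae should be nearly ready to pupate, so that natural endocycles contribute little. After 70–90 minutes at room temperature, glands are dissected, incubated for 7–10 minutes in PBS containing 4 µM EdU, and fixed directly.

The evidence for this temperature is qualitative, and the schedule comes from SuUR mutants reared at 18 °C. A new setup therefore needs companion squashes at ten-minute intervals from 60 to 100 minutes, with unheated controls. The right time is the first at which almost all nuclei display early patterns.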